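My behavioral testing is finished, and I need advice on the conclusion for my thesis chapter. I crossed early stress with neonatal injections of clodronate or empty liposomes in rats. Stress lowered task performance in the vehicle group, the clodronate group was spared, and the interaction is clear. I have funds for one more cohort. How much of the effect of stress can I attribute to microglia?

A quick calculation from that interaction could overstate both the harm done by stress and the share due to microglia. It treats your vehicle rats as having faced stress alone, although empty liposomes can themselves affect newborn microglia. The whole deficit might depend on the added particles or their delivery, and clodronate would still abolish it.

Spend the remaining cohort on stressed and unstressed rats in four treatments: nothing, saline, empty liposomes and clodronate. Within each sex, find the stressed-minus-unstressed difference for every treatment, then compare those differences with confidence intervals. Similar impairment across the first three, diminished by clodronate, supports your interpretation. Impairment confined to empty liposomes suggests a vehicle interaction, and impairment in just the two injected controls implicates delivery.

Today you can write, "Stress impaired performance in rats given empty liposomes, and depletion prevented this. The deficit may require stress combined with liposomes or the injection procedure." That alternative has not been demonstrated. It carries less weight if your deficit is already established in uninjected rats matched for sex and testing age.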